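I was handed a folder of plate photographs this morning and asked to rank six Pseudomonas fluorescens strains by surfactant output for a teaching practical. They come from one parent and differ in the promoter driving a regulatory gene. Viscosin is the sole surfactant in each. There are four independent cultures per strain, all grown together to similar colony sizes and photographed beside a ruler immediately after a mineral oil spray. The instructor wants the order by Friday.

I first need to decide whether a wider halo can stand for more output. That reading becomes unsafe when strains make chemically different surfactants, because a molecule that travels well can outscore a more active one that lingers at the colony. If these were assorted wild isolates, I would ask for unsprayed plates and compare drops of colony extract on Parafilm as well.

These all make viscosin, however. Its solubility is the same whichever promoter drives the regulator, and the growth conditions were shared. I have no difference in molecular mobility to allow for, so the photographs are enough.

I will set the scale from the ruler and measure outward from each colony's border to the end of its halo. Then I will calculate a mean and standard error from the four cultures and sort the six strains. Neighbors that I cannot separate beyond replicate error will share a rank.

I will send the instructor that order with the individual measurements, labeled as halo widths, since I have not measured viscosin concentrations.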